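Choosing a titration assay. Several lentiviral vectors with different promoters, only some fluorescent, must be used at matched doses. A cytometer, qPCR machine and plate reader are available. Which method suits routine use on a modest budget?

Use qPCR for integrated vector copies in transduced cells. It measures functional delivery regardless of promoter or fluorescence, and one SYBR assay against a shared sequence, such as WPRE or psi, covers every vector cheaply.

- Transduce a counted number of cells, ideally your target line, with three or four virus dilutions under your experimental conditions.
- Passage for about a week before extracting DNA, to dilute plasmid and unintegrated vector. Benzonase treatment of the stock reduces plasmid carryover further.
- Run vector and reference gene assays with standard curves, including untransduced cells. Copies per cell equal twice the vector-to-reference ratio for a diploid locus.
- Multiply copies per cell by the cell number at transduction, then divide by virus volume in ml. Use only dilutions in the linear range.

Include an aliquot of one fluorescent stock in every run, and check it on the cytometer to catch drift. Flow alone is quicker for repeat batches of a fluorescent vector, using wells below about 20% positive, but it undercounts weak promoters. A p24 ELISA or RT activity assay is useful for same-day production checks, although both also detect noninfectious material.

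Freeze single-use aliquots and titrate a thawed one, so the number describes what you will actually use.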